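When two processes can produce one result, disabling either may leave the result standing, and an observer may infer that nothing has changed.

Plant biologists meet this after replacing an immune receptor's recognition domain. The protein it formerly detected no longer triggers a response, but can still be recovered with the receptor from leaf extracts. Other regions maintain the association, disguising a successful replacement.

Microbiologists meet it in cells lacking DsbA, an enzyme that links cysteines in other proteins. Given plenty of oxygen, some of those links form slowly regardless, probably by direct oxidation, and true targets go unnoticed. The chemistry differs, but neither readout identifies what produced it.

Exercise.

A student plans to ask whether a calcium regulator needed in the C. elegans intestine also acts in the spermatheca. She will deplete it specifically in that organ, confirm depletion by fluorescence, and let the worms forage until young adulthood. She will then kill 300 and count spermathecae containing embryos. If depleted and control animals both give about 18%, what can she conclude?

Solution. She can conclude only that depletion doesn't detectably alter occupancy in freely moving worms. Her count is silent about what pushed the embryos out. The regulator is her equivalent of the domain or the enzyme, and body wall muscle may fill in as the remaining receptor or oxygen does. She risks wrongly ruling out a spermathecal role. Help from movement hasn't been tested directly, and examples are scarce, but a knockdown with ordinary occupancy can fail most transits once the animals are restrained.

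She should immobilize ten or more live young adults per group on 5% agarose with 0.05 µm polystyrene beads, filming first ovulations until exit or for 30 minutes. Provided controls almost always finish, she can compare failures by Fisher's exact test, and examine entry, dwell and exit times. Excess failures would establish a defect under immobilization, whatever the count says.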